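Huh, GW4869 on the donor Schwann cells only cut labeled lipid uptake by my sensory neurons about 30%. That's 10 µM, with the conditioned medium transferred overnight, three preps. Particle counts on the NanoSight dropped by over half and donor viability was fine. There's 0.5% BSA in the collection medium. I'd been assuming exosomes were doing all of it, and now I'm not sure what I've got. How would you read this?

I'd read it as vesicles carrying part of the lipid, with much of the rest probably riding on BSA as free fatty acid. Still, GW4869 spares some vesicles, and NanoSight also counts aggregates. If halving the particles costs 30% of uptake, vesicles could account for over half.

Split the medium by size exclusion, or spin at 100,000 g for two hours, then compare fluorescence and neuronal uptake from vesicle, soluble and recombined fractions at matched starting volumes. Activity tracking with albumin supports a soluble route, though lipoproteins could contribute. Collecting with and without fatty acid-free BSA would test that. Large microvesicles or released droplets are also possible, so compare uptake from fresh medium cleared only at 300 g, with and without 0.4 µm filtration.

Include a cell-free labeling control for leftover probe, and spike GW4869 into control medium after collection, since the drug travels to your neurons too.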